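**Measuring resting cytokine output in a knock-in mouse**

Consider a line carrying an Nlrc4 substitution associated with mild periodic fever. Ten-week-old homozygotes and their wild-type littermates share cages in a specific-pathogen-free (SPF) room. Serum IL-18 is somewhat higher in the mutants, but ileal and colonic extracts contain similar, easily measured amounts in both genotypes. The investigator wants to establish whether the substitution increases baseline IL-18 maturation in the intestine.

These tissue results are inconclusive. Commensals induce enough intestinal IL-18 to conceal a weakly overactive inflammasome, and sharing cages merely equalizes that background. Without microbes, wild-type IL-18 nearly disappears, whereas mutation-driven production can persist.

The serum result helps justify germ-free rederivation, which takes several months. Have heterozygous embryos transferred into germ-free foster mothers, intercross the offspring, and verify sterility by culture and 16S PCR. Study both genotypes under both germ-free and SPF housing, matched for age and sex.

Assay flushed, whole ileum and colon from all four groups together, normalizing to protein. For each segment, subtract the SPF mutant-minus-wild-type difference from the germ-free difference. A clearly positive value supports masking. Check that wild-type IL-18 fell sharply without microbes, and require a stronger 18 kDa cleaved band in mutants before claiming greater maturation.

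Evidence for this approach is limited to one homozygous line, and masking is the likely explanation rather than a proven one. The SPF groups remain essential because a phenotype that needs microbial ligands could vanish in the isolator.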